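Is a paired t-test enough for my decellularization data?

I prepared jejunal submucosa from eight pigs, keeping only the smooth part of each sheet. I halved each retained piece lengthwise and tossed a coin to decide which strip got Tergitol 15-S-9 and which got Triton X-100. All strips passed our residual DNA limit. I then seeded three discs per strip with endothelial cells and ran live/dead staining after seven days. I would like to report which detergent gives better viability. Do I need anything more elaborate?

A hasty analysis would count 24 discs per detergent as independent replicates and probably overstate your precision. You have eight pairs, and a paired t-test on those is appropriate.

Lengthwise halving does cause trouble when it is applied to a full sheet of pig jejunal submucosa. Smooth and wrinkled regions run alongside each other, so the cut can hand each detergent a different material. Endothelial viability after a week can be tens of percentage points higher on smooth tissue, enough to make the poorer detergent win. Similar DNA, collagen and histology would not exclude that problem.

However, you kept only smooth tissue before dividing it. Both strips come from the same region, and the coin toss decided their treatment. You can go ahead as planned.

1. Calculate each disc's viability as 100 × live cells / (live cells + dead cells).
2. Average the three discs from each strip, giving one value per detergent per pig.
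3. Subtract the Triton value from the Tergitol value for each pig.
4. Plot the eight differences. Check whether their direction is consistent and whether one extreme animal dominates, since the test assumes roughly normal differences.
5. Calculate their mean, m, and sample standard deviation, s. The standard error is SE = s / √8.
6. Calculate t = m / SE, with seven degrees of freedom. Report the 95% confidence interval as m ± 2.365 × SE. An interval wholly above zero favors Tergitol, one wholly below favors Triton, and one spanning zero leaves the ranking unresolved.
7. Look at your images to see whether cell spreading agrees with the viability ranking.

Day 7 is a suitable endpoint, as a lead seen on the first day may not last. State that your conclusion applies to these cells cultured on smooth jejunal submucosa. You need no further tissue to answer that question.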